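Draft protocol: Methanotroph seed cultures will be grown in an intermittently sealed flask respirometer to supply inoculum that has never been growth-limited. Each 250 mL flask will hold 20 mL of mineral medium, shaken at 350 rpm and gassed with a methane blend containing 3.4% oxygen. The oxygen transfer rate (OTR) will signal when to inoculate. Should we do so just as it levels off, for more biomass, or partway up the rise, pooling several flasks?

Comments: The first option treats a flat signal as the first sign of shortage. That is doubtful wherever a process feeds from a small pool and delivery depends on how full the pool is. Rising demand draws the pool down, so delivery may begin to lag while the signal is still climbing.

In these flasks, the headspace holds about a sixth as much oxygen as air would provide, and the level sags with each closure and as respiration builds. That probably contributes to an early slowdown, although the cause is unproven. Cells collected at the plateau could have been short of oxygen for hours, yet be recorded as unrestricted.

Choose the second option. With so lean a feed, the OTR forms a broad shoulder where air would give a sharp corner, and the seed must be taken before that shoulder starts. Add these steps:

1. Run a pilot at 5, 10 and 20 mL. Larger fills should slow sooner and plateau lower.
2. Plot ln(OTR) against time, and note the OTR at which each fill leaves its straight line.
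3. Set the collection trigger comfortably below that value for your chosen fill.
4. Collect at that trigger, and pool enough flasks to make up the biomass.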